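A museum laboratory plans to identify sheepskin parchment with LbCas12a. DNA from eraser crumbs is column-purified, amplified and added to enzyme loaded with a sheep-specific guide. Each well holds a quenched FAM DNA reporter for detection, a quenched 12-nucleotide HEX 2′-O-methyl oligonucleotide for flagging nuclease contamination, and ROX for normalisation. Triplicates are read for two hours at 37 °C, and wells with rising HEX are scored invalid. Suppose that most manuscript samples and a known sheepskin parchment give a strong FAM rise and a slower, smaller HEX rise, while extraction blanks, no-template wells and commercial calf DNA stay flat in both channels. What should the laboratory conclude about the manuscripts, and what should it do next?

The HEX rise appears where sheep recognition appears, which matters because activated Cas12a is itself an indiscriminate nuclease. A 2′-O-methyl backbone slows cleavage but need not abolish it, though laboratories report mixed results on whether Cas12a cuts such fully modified strands. If nanomolar activated enzyme consumes the DNA reporter in several minutes, a substrate cut a hundred times more slowly could still be appreciably cleaved in two hours. The validity rule therefore risks rejecting wells precisely because they are positive.

A nuclease from the parchment is the competing explanation, and the flat controls do not exclude it, since none contains parchment extract. However, it would have to come from milligrams of crumbs, survive column purification and amplification, and remain active after perhaps a hundredfold dilution. That seems unlikely across most samples. Contaminated reagents should have affected the blanks as well.

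FAM leaking into the HEX channel could produce a signal of a few percent, but that signal would be a scaled copy of the FAM curve. It is ruled out as the sole cause if HEX keeps climbing after FAM levels off. Evaporation or ROX drift should not spare the negative wells. Widespread amplicon contamination and cross-reaction with calf also fit poorly with the flat controls.

The FAM-positive manuscripts are therefore probably sheepskin, although the calls should remain provisional until one further plate is read. It should test clean synthetic sheep target with the complete reaction, alongside the existing manuscript and reference amplicons with Cas12a loaded with an unrelated guide. If the clean target reproduces the HEX rise and the unrelated-guide wells stay flat, the signal comes from the detection reaction itself. The laboratory should then accept the identifications and replace the HEX rule with that paired well, re-extracting only samples that cleave reporter without the sheep guide.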